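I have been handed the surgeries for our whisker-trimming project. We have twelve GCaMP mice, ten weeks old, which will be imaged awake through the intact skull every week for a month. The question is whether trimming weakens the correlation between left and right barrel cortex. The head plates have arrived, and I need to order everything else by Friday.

Each correlation needs two visible sites, so one blind patch costs me its mirror too. Our usual cyanoacrylate or dental cement sets by itself and can lock in bubbles and drying marks. I want time to fix defects, so I will order Norland Optical Adhesive 61 (NOA61), which stays liquid until exposed to UV.

After the plate glue has dried for ten minutes, I will put a little NOA61 centrally on dry bone, lower a 10 mm coverslip, and fill from the edges. Then comes the step I cannot rush: removing every bubble under the microscope. Only afterward will I shield the eyes and cure, for two to five minutes at 310–330 nm, having tried the lamp on a spare drop.

Do I need clearing agents? No, because EDTA offers no apparent gain in vessel visibility, and urea with detergent tends to cloud within weeks.

Other labs have had mixed results with this adhesive, so I will measure obscured area and vessel visibility at surgery and weekly, dropping hidden pixels together with their partners.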